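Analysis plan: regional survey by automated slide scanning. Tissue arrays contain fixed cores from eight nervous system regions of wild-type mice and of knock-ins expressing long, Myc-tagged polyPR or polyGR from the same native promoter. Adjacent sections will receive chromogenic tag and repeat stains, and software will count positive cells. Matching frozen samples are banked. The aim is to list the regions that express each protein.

Scoring blank cores as nonexpressing could wrongly exclude polyPR from every region. Long, endogenously driven polyPR can escape both stains while polyGR stains clearly, since both antibodies need accessible epitope in fixed tissue.

Expression calls will therefore come from the frozen samples. We will measure transcripts by RT-qPCR of shared, repeat-free sequence, and protein by sandwich immunoassay after sonication in RIPA with 2% SDS. Wild type will define background, and polyGR will check specificity. Because evidence is limited, we will pilot both stains. Lysate-positive regions with blank cores will be recorded as "expressed, cellular localization unknown."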